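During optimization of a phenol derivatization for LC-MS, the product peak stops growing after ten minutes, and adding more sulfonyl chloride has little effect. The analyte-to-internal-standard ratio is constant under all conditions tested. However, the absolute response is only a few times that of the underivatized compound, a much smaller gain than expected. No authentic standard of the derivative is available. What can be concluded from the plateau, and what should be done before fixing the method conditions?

The plateau shows only that product has stopped accumulating, which does not establish complete conversion. The constant ratio adds little, because an internal standard that reacts alike will track the analyte at 10% yield as well as at 100%.

The quickest useful test is to measure the remaining underivatized phenol, for which a standard exists. Compare the reaction with a reagent-free control, and spike phenol into a quenched aliquot to correct for suppression.

If much remains, the reaction has stalled, probably because the pH is too low or the reagent hydrolyses rapidly. Check the pH in the mixture, screen about 9 to 10.5, and add fresh reagent after ten minutes. Dry acetonitrile with an organic base is the fallback. Try quinuclidine before DMAP, which tends to give less product with estradiol, possibly because it is the weaker base. Other phenols may differ, so compare absolute product areas against a carbonate-buffered reaction.

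If the phenol is gone, check for suppression by excess reagent and salts. A response that falls less than proportionally on tenfold dilution points to this or detector saturation, and calls for cleanup, better separation or a smaller load. Next, retune the source and collision energy on the derivative, checking a full scan for adducts, fragments and side products. Reinject over several hours to test stability, and quench promptly if it decays.

If conversion is high and these checks are clean, the modest gain is probably real, particularly for a phenol that already ionizes well. Fix the time at about fifteen minutes, provided signal-to-noise and precision in matrix meet the required limit.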